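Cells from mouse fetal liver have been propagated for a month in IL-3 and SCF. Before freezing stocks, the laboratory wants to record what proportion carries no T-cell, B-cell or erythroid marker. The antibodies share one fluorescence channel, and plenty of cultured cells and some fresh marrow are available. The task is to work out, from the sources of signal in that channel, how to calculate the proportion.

A quick fluorescence-minus-one (FMO) gate would probably report lymphoid or erythroid cells that do not exist. Write each cell's signal as A + N + S, where A is autofluorescence plus spillover, N is nonspecific binding, and S is specific binding. Negative means S = 0, but an FMO measures only A.

A month in IL-3 favors mast cells, for which N can be large despite Fc block. If they form a fraction m of the culture and a share p crosses the FMO gate, the negative fraction falls short by about m × p.

The control must therefore measure A + N. Keep the full panel, substitute controls matched for isotype, fluorochrome and concentration for the lineage antibodies, and count cells below roughly that tube's 99.5th percentile as negative. Shrink N by preincubating samples and controls with heparin, at the lowest effective dose that spares fresh marrow positives.

The percentile is only a suggestion, and the evidence is qualitative and from marrow cultures. Confirm that the dim cells carry FcεRIα and are more numerous without heparin.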